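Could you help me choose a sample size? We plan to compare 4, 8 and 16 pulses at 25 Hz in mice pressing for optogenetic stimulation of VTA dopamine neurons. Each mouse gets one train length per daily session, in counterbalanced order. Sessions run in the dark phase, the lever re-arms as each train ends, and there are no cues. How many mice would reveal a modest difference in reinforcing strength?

Drift across days is the usual concern, but your counterbalancing keeps it from favouring any train. I would look harder at whether your measure has room to move. When a test is so easy that weak inputs already produce full output, stronger inputs have nothing to add. Cell biologists meet this when heavy interferon treatment hides a kinase's ability to keep defence proteins off parasite vacuoles, possibly because so much protein is made that the kinase is swamped.

Your easy test is a lever that is always ready. Even 4 pulses may keep a mouse pressing about as fast as 16 do, probably because it can go no faster. Extra mice would then only make you more confident in a false equivalence.

Immediate re-arming can hide differences that a 1 s lockout after train offset reveals, so pilot that before calculating numbers. Run 10-minute blocks with lockouts of 0, 1, 3, 10 and again 0 s, and analyse presses, including unrewarded ones, from each block's last five minutes. Labs differ here: waits of 3 s or more suppress pressing in one mouse setup, yet gradually trained rats can persist on 20 s intervals. Try 5–10 presses per reward too. Such ratios can separate stimulation frequencies in rats, although steeper demands can collapse responding in mice. Then base your sample size on the within-mouse variability of square-root counts, under whichever schedule spreads the trains apart.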